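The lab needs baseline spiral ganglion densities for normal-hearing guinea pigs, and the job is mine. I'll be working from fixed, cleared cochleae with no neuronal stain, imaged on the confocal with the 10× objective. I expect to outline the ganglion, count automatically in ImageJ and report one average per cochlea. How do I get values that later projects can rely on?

The choice of download matters most. It would be easy to take ITCN from the ImageJ website, but that copy, which has no threshold box, runs about 60 percent above human counts on average in this material. With a baseline that high, a healthy ear counted properly next year would seem to have lost neurons.

I want the copy from the Center for Bio-Image Informatics at UC Santa Barbara. I'll confirm that the box is there and type in 0.1, which brings the average near a manual count. For our objective, I can use cells larger than 17 µm in diameter with a separation of at least 8.5 pixels, after checking that the pixel figure suits our scale.

The agreement applies to the cochlea as a whole, and a single region may land above or below a hand count. That suits my plan of one mean per ear. I'll print the version and threshold at the top of the baseline table, and ask everyone to confirm both for their own data before comparing.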